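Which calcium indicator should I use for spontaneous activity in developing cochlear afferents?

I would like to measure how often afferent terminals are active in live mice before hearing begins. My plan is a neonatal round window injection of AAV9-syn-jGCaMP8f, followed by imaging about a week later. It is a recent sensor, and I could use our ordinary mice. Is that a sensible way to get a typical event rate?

For a typical rate, use transgenic GCaMP6, either Snap25-GCaMP6s or floxed GCaMP6f driven by NeuroD1-Cre. Although the sensor is older, you can expect something like ten times as many detected transients as with that virus injected at P1–P2 and imaged in the apex at P7–P8. Treat the factor as a ballpark, because the animals also differ in background.

The favoured explanation, still awaiting confirmation, is that viral expression is too weak for small events to clear the noise. Filtering and a 200 ms duration requirement could also remove fast signals, or the injection or strain could reduce real activity. Report even the transgenic result as a detected rate, because we don't know how many true events it misses.

The virus is useful for asking whether activity is almost entirely lost, as it is without otoferlin. For that job, inject all groups identically and check that controls have active terminals at close to half their inner hair cells over at least five minutes.

Since you want the rate itself, set up the breeding.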